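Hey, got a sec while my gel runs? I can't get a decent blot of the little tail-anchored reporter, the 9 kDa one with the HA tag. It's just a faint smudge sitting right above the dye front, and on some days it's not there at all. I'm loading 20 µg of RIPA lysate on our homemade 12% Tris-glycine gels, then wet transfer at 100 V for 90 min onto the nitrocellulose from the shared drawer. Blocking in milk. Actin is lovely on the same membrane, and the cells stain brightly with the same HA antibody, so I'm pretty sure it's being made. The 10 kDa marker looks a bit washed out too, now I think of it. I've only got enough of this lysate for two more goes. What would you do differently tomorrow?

I'd switch to a Tricine gel and a shorter transfer onto 0.2 µm membrane. Your reporter is probably running with the SDS front on the 12% gel, then passing through the nitrocellulose, which may well be 0.45 µm. The washed-out marker fits that.

- Run a 16% Tris-Tricine gel, or a precast Bis-Tris in MES buffer, and stop before the dye runs off.
- Use 0.2 µm PVDF, wetted in methanol, which holds small proteins well. Failing that, use 0.2 µm nitrocellulose.
- Transfer cold at 100 V for 30 to 40 minutes, with 20% methanol and no SDS.
- Dry the PVDF before blocking to help retention, then rewet it in methanol. Milk is fine.
- Heat the sample at 70 °C for ten minutes, since boiling can aggregate hydrophobic proteins.

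Try the transfer with ladder alone before spending any lysate, and put a second membrane behind the first. If the 10 kDa band reaches the second sheet, shorten the transfer. If it stays in the gel, go longer.

Then load your usual 20 µg. If the marker is crisp but HA is still faint, fix the membrane in 0.4% paraformaldehyde for 30 minutes before blocking on your last go. When you make more lysate, lyse some cells directly in SDS sample buffer to check whether you're losing reporter in the RIPA pellet.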